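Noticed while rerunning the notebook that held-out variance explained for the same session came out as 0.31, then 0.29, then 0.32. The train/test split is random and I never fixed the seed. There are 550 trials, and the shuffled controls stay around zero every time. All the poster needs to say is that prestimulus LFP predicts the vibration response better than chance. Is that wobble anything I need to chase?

No, that wobble is normal. Each random split holds out different trials, and with 550 trials a spread of 0.29 to 0.32 is unsurprising. It is also tiny next to the gap between your result and the shuffled controls.

Fix the seed so the notebook gives the same figure every time. For a steadier number, average over about 20 repeats of five-fold cross-validation, which uses every trial for testing. If you want a p-value, run the same procedure on 1,000 shuffles. When none matches the real score, you can report p < 0.001.

For the poster, "Prestimulus LFP predicted about 30% of the variance in held-out vibration responses, compared with about zero for shuffled controls" says what you need.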